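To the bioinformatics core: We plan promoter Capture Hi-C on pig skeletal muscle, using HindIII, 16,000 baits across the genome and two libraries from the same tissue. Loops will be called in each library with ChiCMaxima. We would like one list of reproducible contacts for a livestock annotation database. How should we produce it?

Your list will depend on recognising one feature in two independent, thin samples. When only a few observations outline a peak, chance decides which position comes out highest, so the summit can move although nothing underneath has changed.

Each of your libraries holds a small share of the possible ligation products, and may assign a given loop to a different fragment. Requiring identical fragments would then keep real contacts out of your database.

Even good promoter capture replicates can agree exactly on under 10% of ChiCMaxima calls. GOTHiC reaches about half, but its loops aren't necessarily better. Results vary between labs, so for pig muscle this is a suspicion to check.

We suggest removing trans and bait-to-bait contacts before calling. For every call, measure the distance to the nearest call for that bait in the other library. If summits are shifting, you should see many partners a few fragments apart. Choose a matching tolerance from that distribution, starting at 20 kb, or about five HindIII fragments, and keep calls supported within it in both libraries. Deposit exact and tolerant agreement with their denominators, and tell users that these matches are too coarse to identify individual enhancers.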